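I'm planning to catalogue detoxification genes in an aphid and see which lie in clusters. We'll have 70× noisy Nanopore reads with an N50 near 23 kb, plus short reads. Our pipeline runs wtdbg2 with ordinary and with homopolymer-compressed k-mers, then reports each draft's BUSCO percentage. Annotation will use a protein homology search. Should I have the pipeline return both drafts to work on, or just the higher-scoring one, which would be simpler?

Have it return both. Taking only the top scorer assumes that the better result contains everything good in the worse one. When two methods are sensitive to different parts of the same data, that need not hold, and a summary score cannot tell you whether it does.

Your two kinds of seed probably detect different read overlaps. A region assembled with one may therefore be broken or absent with the other. Working from a single draft, you could undercount a gene family, report a loss that never occurred, or miss a cluster because it is split between contigs.

Because the runs can recover different genes and break in different places, merging them can improve both completeness and contiguity beyond either. The evidence for this is limited, so check your own pair. Compare the identifiers in the full BUSCO tables, counting those complete only in the lower scorer, and align the drafts to see whether one bridges the other's breaks. BUSCO won't represent your families well, so run your homology search on both too.

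If each has something to offer, give quickmerge the more complete draft as query, with `-ml 10000` and `-l` near the other's N50. Judge the result against both inputs at equal polishing, looking for more complete genes and longer contigs without inflated size or duplication. Then polish and purge haplotigs before counting copies. Not every gene will transfer, so search both original drafts before calling any gene absent.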